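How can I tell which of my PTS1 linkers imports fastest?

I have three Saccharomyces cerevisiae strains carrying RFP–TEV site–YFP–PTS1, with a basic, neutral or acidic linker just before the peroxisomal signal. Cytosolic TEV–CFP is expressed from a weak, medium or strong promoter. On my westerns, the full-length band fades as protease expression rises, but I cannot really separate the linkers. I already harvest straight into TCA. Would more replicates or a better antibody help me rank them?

Put the live cells on a confocal and rank the linkers by the fraction of RFP inside peroxisomes. These organelles import folded cargo with bound partners, so TEV probably hitches a ride and cuts reporter that has already arrived. Neither TCA nor replicates can recover that lost band, but the RFP stays inside.

Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C. Image at 100× with identical settings and no saturation. Mask peroxisomes using YFP, subtract background, and divide mean RFP in the mask by mean cytosolic RFP to get B.

Now weight by volume using f = Bv/(Bv + 1 − v), with the peroxisomal share of cell volume v ≈ 0.0085. For example, B = 10 corresponds to roughly 8% imported. Compare at matched CFP levels with measurable RFP in both places, which may take your strong promoter. The highest f wins. RFP should be punctate without TEV and diffuse without the tag.

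The hitchhiking is inferred, but you can check for cutting inside by seeing whether f clearly exceeds your full-length fraction.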